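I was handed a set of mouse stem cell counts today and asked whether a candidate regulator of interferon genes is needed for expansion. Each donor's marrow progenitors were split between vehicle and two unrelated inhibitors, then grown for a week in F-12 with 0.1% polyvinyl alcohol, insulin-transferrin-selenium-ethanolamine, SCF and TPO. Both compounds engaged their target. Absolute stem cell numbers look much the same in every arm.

I will divide each inhibitor count by its donor's vehicle count and put a confidence interval on the mean log ratio. Could the culture be hiding a requirement? That happens in albumin media such as SFEM, where differentiating cells release cytokines that may replace blocked interferon signaling, and it would call for a repeat in polyvinyl alcohol. These cells already grew in that low-inflammation medium without albumin, so the ordinary analysis stands. If the interval excludes a meaningful loss, I will report no detectable requirement for expansion under these conditions.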